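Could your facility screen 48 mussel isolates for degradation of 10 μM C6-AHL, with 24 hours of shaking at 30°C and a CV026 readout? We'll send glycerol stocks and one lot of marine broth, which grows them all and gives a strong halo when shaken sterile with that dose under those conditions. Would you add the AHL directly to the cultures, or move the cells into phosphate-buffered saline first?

Your hits will be wells where colour fails to appear, so the choice turns on whether anything besides the cells can make it fail. A medium that suppresses the signal makes every sample look active. Seawater-based R2A and casamino acids media can do this, for reasons still unresolved, and when they do, we transfer the cells to buffer.

Your broth, though, keeps its halo at the same dose and temperature for the whole incubation. That is precisely the condition under which a transfer is unnecessary. Pelleting would also throw away any enzyme already secreted.

We'll therefore dose the turbid cultures directly, shake for 24 hours, and load equal volumes of supernatant beside our routine controls. The plates will be read the following day.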